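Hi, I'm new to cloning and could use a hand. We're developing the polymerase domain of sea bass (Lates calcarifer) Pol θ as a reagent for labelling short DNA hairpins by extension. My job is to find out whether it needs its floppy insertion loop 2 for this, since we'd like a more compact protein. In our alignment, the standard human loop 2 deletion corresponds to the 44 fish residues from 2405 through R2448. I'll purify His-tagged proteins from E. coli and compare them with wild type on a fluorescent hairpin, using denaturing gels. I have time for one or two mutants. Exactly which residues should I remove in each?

Removing 44 residues saves about 5 kDa from a domain of roughly 90 kDa. That is a small gain, and sparing eight of them costs under 1 kDa, so there is little reason to cut close to anything functional. The question is whether the borrowed boundaries enclose only floppy loop.

The arginine at the end concerns me. In family A polymerases, the region carrying this insertion returns to the palm through a conserved arginine, followed closely by a phenylalanine and then the strand bearing a catalytic aspartate. R2448 appears to occupy that position, where it could support the fold and the grip on the primer. I am inferring this from the family architecture, without your sequence in front of me. If it is right, deleting through R2448 could kill extension even though the loop itself is dispensable, and you would wrongly conclude that the loop must stay. A short hairpin offers few other contacts to compensate.

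The residues just before that arginine probably pack against the core too, so retaining only R2448 would be too tight. Stopping at 2440 keeps eight native residues while still removing over 80% of the segment. The start at 2405 is less worrying, as it should lie beyond the conserved primer-binding residues upstream. A four-residue flexible linker can span about a nanometre and reduce strain at the join. A smaller, nested deletion is the most useful second construct, because it leaves both flanks intact and still tests the middle of the loop.

The His tag is shared with wild type, so it should not confound the comparison, and denaturing gels will resolve extension of a short hairpin well.

Make Δ2405–2440 as your main mutant and Δ2413–2434 as the conservative one, replacing each deleted stretch with Gly-Ser-Gly-Ser. Keep residues 2441–2448 in both, because the standard deletion risks removing a functional arginine along with the loop. I am fairly confident that R2448 should stay, though less sure of the best exact junctions.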